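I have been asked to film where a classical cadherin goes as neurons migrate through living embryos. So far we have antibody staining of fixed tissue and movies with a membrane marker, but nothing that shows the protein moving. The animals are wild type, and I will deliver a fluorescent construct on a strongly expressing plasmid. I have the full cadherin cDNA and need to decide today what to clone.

Most people would tag the whole protein, but that much extra cadherin can halt migration. Removing only adhesion leaves something resembling a dominant negative, probably because the tail competes for catenins. So I will delete extracellular repeats EC2–EC4 and also replace the tail with mCherry. I will keep the signal peptide, prodomain, EC1, EC5, transmembrane segment and adjoining charged residues. This should follow native cadherin by pairing sideways. The evidence is thin, so I must confirm that it colocalizes and co-immunoprecipitates with full-length cadherin, and that my brightest cells migrate like unlabeled neighbors.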